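If an antiviral coating does no better than bare steel, is it inactive? It needn't be. Over a long wet exposure, steel alone can greatly reduce the recovery of some viruses. You need an inert plastic surface to see that both were doing something.

Or consider a fungus engineered so that a gene is repressed in mouse lung and switched on in brain. Its numbers can drop in both organs, in the brain probably through overexpression, so using the brain as the standard minimises the lung deficit. In each case, a small difference conceals two effects pointing the same way.

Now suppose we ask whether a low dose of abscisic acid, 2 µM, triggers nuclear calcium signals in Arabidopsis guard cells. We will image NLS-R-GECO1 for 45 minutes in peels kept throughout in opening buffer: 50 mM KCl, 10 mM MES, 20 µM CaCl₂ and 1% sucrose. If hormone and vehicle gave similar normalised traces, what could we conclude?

We would have a tie with a single comparator, and a tie can mean that both are active. Buffer with vehicle stands where the steel and the brain stood. Its own peaks could bury a modest response, and we would wrongly call the dose ineffective. We could say only that it added nothing detectable to the buffer's effect.

And this buffer has one. Its 20 µM CaCl₂ keeps guard cell nuclei fluctuating in spite of the high potassium. To get our equivalent of plastic, we open stomata in the complete buffer and then perfuse without added CaCl₂, through five minutes of baseline and the whole treatment. We run vehicle, which should stay flat, and 20 µM hormone, which should give peaks, and read the low dose against those.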